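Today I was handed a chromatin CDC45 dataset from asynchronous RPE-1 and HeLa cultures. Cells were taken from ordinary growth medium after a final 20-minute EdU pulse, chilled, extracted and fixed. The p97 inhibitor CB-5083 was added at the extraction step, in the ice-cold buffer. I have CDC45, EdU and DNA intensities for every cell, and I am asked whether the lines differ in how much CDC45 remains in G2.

These intensities record whichever replisomes were on DNA at harvest, whether active, stalled or terminated. Seeing a p97 inhibitor makes me ask how long the cells lived with it. Several hours of exposure can apparently stall the whole cycle while leaving the DNA profile normal, and stalled forks then pass for failed unloading. In that situation I would label with EdU before dosing and follow the cohort's DNA content.

Here, though, the compound first met the cells in cold extraction buffer. They grew without it right up to harvest, so there was no period of treatment in which a hidden arrest could develop. A chase through drug would answer nothing about these samples.

I will do the standard analysis. I will gate single cells, set the G1 and G2 peaks separately for each line, and compare phase fractions and EdU intensities. Then I will take EdU-negative cells at the G2 peak, subtract staining background from their CDC45 signal, and compare the lines using one median per independent culture.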